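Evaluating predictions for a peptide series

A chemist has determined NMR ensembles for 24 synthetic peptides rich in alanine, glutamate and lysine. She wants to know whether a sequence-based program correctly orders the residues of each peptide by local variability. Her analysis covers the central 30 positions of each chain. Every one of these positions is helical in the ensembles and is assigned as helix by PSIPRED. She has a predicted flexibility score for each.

Correlation with ensemble spread can flatter a predictor when the scored residues mix loops with helices or strands. Loops usually vary more, so recognizing them is enough to earn a positive result. In such proteins, a predictor must outperform a rule ranking predicted coil above strand above helix.

Here, all scored residues belong to one class, both in prediction and in experiment. Differences between classes cannot contribute to the agreement. The rule would give every position the same value, and its correlation would be undefined. Ordinary correlation therefore answers the chemist's question.

She superposes the models in sliding ten-residue windows and averages each residue's RMSD over the windows that include it. For each peptide, she then calculates the Spearman correlation between these values and the predictions across the central positions, using average ranks for ties. She reports the median and spread of the 24 coefficients.

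Consistently positive values would show that the program tracks variability within these helices. Because that variability also depends on restraint density, conclusions about actual motion would need further measurements.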